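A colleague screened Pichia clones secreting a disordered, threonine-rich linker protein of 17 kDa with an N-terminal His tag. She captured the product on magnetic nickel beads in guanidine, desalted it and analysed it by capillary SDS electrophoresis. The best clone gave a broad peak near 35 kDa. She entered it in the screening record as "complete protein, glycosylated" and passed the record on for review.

Change the entry to "apparent mass 35 kDa, possibly truncated" until both ends are verified. Yeast O-mannosylation can slow a protease fragment so much that it appears larger than the whole chain, in a capillary as in a gel. Bead capture cannot settle the matter, even in guanidine, because tagless pieces can copurify, probably through native histidine clusters. Run the eluate on a gel, compare anti-His and anti-target blots, and Edman-sequence the large species. An internal start shows truncation. If the start is correct, check the other end with a C-terminally tagged construct.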